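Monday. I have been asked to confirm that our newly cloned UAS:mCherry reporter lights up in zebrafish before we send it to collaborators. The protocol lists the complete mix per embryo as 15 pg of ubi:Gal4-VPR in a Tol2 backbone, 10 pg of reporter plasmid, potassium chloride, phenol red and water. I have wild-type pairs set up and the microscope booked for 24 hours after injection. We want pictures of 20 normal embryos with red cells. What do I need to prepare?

The red cells in this assay will be those that happen to inherit both plasmids. Injected DNA is distributed unevenly and mostly stays unintegrated, so I expect patchy expression that fades.

I know that ubi:Gal4-VPR becomes lethal at this dose when Tol2 transposase integrates it, making expression broad and sustained. In that setting I would switch to QF-VPR. Reading the mix again, though, I see no transposase, and the Tol2 arms cannot transpose by themselves. Delivered this way, the plasmid appears harmless, probably because expression is brief and sparse. I will follow the protocol as written.

If I guess that half the embryos will be normal and red, I need 20 divided by 0.5, or 40. I will inject 60 for a margin. I also want a reporter-only group to reveal leakiness, a group with the driver and a proven UAS reporter, and uninjected siblings.

At 24 hours I will photograph all groups at the same exposure. Clear red signal that depends on the driver will be enough to send the reporter off.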